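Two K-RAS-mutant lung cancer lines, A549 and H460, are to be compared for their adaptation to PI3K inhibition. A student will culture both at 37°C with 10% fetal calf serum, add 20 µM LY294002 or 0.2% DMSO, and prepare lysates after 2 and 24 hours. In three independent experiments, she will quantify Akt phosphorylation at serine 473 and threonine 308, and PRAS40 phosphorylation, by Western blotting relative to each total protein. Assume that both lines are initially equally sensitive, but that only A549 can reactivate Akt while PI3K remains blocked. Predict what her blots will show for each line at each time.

If these blots misled her despite good vehicle and loading controls, the unseen step would be whether the drug was still working at 24 hours. Loss of inhibitor would restore Akt phosphorylation and look like adaptation. However, LY294002 is a chemically fairly stable, reversible inhibitor, unlike wortmannin, which decays quickly in medium. A substantial part of the 20 µM dose would have to disappear, and that is unlikely in one day. Decay in the medium would also affect both lines, so continued suppression in H460 argues against it. Faster metabolism by A549 remains possible, but is a less likely explanation, and adding fresh drug for the last two hours would test it.

The opposite failure would be a real rebound hidden by the drug's other targets. At this concentration, LY294002 also inhibits mTOR, including the complex that phosphorylates serine 473. That could limit recovery at this site. To conceal adaptation altogether, though, it would also have to prevent recovery of threonine 308 and of PRAS40 phosphorylation. Threonine 308 is a PDK1 site, and Akt phosphorylated there retains appreciable activity, so her panel should still detect the reactivation you have assumed.

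At 2 hours, both lines should show strongly and similarly reduced phosphorylation of Akt at both sites and of PRAS40, relative to their time-matched DMSO controls. At 24 hours, A549 should show recovery of Akt phosphorylation accompanied by recovery of phospho-PRAS40, although it need not reach control levels and serine 473 may recover less completely. H460 should remain suppressed on all three readouts. Total Akt and PRAS40 should change comparatively little, and the vehicle cultures should retain their phosphorylation. A rebound in A549 that withstands fresh inhibitor would confirm that drug loss is not responsible.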